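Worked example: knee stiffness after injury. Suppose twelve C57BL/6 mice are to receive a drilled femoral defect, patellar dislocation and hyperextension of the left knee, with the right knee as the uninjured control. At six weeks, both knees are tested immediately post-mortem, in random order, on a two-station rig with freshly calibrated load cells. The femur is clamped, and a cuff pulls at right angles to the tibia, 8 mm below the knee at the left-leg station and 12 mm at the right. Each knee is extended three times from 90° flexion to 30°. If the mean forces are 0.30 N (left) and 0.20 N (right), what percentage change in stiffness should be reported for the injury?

My first instinct is to divide 0.30 by 0.20 and get a 50% increase. If that turned out to be wrong despite calibrated load cells, random test order and a control knee in every mouse, where would the error have entered? Calibration tells me that each force is correct, and random order spreads out post-mortem changes. Neither checks whether a newton means the same thing at both stations, and the injured knee always goes on the left one.

A knee resists rotation with a torque, which for a perpendicular pull is force times distance from the joint. The cuff sits at 8 mm on the left and 12 mm on the right, so even identical knees would need 12/8, or 1.5 times, as much force on the left. That bias follows directly from the stated geometry, and it is exactly the size of the apparent effect. On the left I get 0.30 N × 8 mm = 2.4 N·mm, and on the right I get 0.20 N × 12 mm = 2.4 N·mm. Both knees move through the same 60°, so, taking the forces as comparable readings over that excursion, each has an average stiffness of 0.04 N·mm per degree.

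Could a natural difference between left and right knees be hiding a real effect? To conceal a substantial contracture, the left knees would have to start out consistently much looser than the right, which is implausible in healthy inbred mice. Cuff placement matters more, since a 0.5 mm error at 8 mm is about 6%, but that only limits my ability to exclude a small change.

I would report a 0% change in rotational stiffness, meaning that these means show no injury effect at six weeks. The apparent 50% increase comes from the unequal lever arms. Before running the study, I would set both cuffs at the same measured distance from the joint axis, check the stations with uninjured pairs of knees, and report torque per degree.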